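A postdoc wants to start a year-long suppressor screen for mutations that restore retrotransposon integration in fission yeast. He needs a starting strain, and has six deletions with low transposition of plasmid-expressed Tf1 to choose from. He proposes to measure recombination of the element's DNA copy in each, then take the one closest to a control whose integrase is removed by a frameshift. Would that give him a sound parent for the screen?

It could give him a parent with an earlier defect, and a year of suppressors that repair expression or DNA synthesis. With this element and expression system in fission yeast, the frameshift costs about half of recombination, but disabling only catalysis costs about a third. His rule favors strains that have lost more than failed catalysis explains.

He should assay the six alongside wild-type, frameshift and active-site controls sharing one reporter. Each needs at least three independent isolates, four days of induction in liquid, and a count of recombinants per viable cell. Both mutant controls must show only background transposition, with normal integrase levels in the active-site one. If that control repeatedly exceeds the frameshift, it becomes the standard, with a margin based on replicate spread.

All six also need immunoblots for integrase and Gag, the structural protein. A drop of twofold or more in either rules out that parent. Low recombination alone doesn't prove an early block, so those strains can await measurement of the DNA copy. He should found the screen on a strain that passes both recombination and blots.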